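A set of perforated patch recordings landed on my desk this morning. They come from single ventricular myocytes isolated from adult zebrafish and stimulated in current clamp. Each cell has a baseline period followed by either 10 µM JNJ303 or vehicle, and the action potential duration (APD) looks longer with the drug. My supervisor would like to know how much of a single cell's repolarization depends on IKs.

An action potential's total duration reflects many currents, but losing IKs should specifically slow its late fall, and should matter more when IKr is unavailable. That applies to a patched cell as it does to a whole ventricle. I need those distinctions here, because 10 µM JNJ303 leaves zebrafish Kv7.1/KCNE1 largely working. Converting the prolongation into an IKs share would probably measure something else.

I will average about ten sweeps per condition and subtract APD25 from APD80 in every cell, using the vehicle cells to judge rundown. If both durations move by the same number of milliseconds, the delay arose early and points away from IKs.

In new cells, I will establish a steady response to the IKr blocker E4031, check that they still follow each stimulus, and see whether adding JNJ303 now has a greater effect. Chromanol 293B, which inhibits the zebrafish channel, will be my comparison.

Single cells are noisy enough to conceal a slight late change, so I will show confidence intervals. For now, my supervisor gets a prolongation that I cannot assign to IKs.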